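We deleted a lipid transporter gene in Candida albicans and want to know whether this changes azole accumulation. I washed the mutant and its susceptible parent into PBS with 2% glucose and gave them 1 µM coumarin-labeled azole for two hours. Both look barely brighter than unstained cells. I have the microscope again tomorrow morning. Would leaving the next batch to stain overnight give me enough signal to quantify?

The buffer is the likely problem. Visible labeling seems to require growth, which glucose alone does not support. Overnight staining adds another risk, since this probe is an antifungal that can boost its own entry, probably by making membranes leaky.

Grow a 1:50 dilution of each overnight culture in YPAD for two hours, shaking at 30 °C. Put 1 µM probe straight into that medium and sample every half hour for three hours, washing just before imaging. Compare the strains when the parent is clearly labeled but before any late surge in brightness.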